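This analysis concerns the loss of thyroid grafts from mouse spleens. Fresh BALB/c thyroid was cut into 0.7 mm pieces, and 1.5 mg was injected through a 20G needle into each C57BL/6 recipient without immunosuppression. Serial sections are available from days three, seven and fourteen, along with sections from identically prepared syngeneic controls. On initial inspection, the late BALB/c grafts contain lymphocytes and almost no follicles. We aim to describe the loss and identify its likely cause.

Most analysts would first attribute the loss to rejection, and we will work from that interpretation. Preparation becomes a competing explanation when thyroid is minced to around 0.2 mm, because even matched tissue can then disappear from the spleen, probably from injury at its cut surfaces. These pieces measured 0.7 mm, a size that normally persists and deforms enough to pass a 20G needle. Mismatched tissue, meanwhile, is expected to be rejected within roughly ten days.

A reader blinded to group will count follicles every 50–75 µm and score colloid, epithelial integrity, necrosis and lymphocytic infiltration. Counts will be summed within each mouse, which is the unit of analysis. We will plot individual totals by day and estimate the difference between mismatched and syngeneic grafts at each time, with confidence intervals.

Because engraftment at a given size varies among laboratories, we will verify that our syngeneic controls retain intact follicles, allowing for their normal early dip. Infiltration and follicle loss beyond that in controls will be reported as consistent with rejection.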